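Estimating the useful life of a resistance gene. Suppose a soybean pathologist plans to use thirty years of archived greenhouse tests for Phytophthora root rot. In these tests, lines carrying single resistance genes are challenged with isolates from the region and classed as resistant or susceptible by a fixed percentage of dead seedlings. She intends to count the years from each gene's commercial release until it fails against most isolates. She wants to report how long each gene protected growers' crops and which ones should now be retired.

Such an archive measures time to greenhouse failure. Reading this as time to field failure assumes that the two settings give the same verdict. In wheat common bunt they can disagree: several genes effective outdoors fail against the same inoculum after long vernalization and greenhouse growth, which perhaps weakens them. Normal controls and well-correlated scores conceal the disagreement.

For soybean, the assumption should be tested. Grow the single-gene lines and a susceptible control for one season under the archived protocol and in a local field suitable for inoculated trials. Use one batch of local inoculum, similar plant numbers and the same cutoff, and confirm that the control becomes diseased. Then compare pass or fail for each gene separately.

Agreement supports continued indoor screening of that gene, although historical failure dates should still be checked against field records where available. If a gene fails only indoors, a reasonable initial response is to keep it, combined with other effective genes, through a second field season. The pathologist should report her estimates as years to greenhouse failure and retire no gene before the paired test.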